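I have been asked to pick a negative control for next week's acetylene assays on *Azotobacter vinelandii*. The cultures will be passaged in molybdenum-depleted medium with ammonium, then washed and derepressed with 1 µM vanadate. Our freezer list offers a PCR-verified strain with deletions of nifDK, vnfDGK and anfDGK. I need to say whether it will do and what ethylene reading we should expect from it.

Most people would take the deletion strain and expect background, and here I agree. I would hesitate if only vnfDGK and anfDGK were missing. Under Mo depletion with vanadate, that kind of mutant builds up NifDK, possibly carrying the vanadium cofactor, and can match its parent in both ethylene and ethane. Our strain has lost nifDK too, which leaves no nitrogenase catalytic protein to receive any cofactor. I will use it as the negative control and expect readings close to those of the cell-free acetylene blank.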